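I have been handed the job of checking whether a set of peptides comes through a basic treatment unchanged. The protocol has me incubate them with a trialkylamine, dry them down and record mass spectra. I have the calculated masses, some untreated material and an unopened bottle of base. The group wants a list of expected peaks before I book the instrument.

My first thought is one species per peptide, since a tertiary amine should leave them alone. But the bottle may also hold the corresponding aldehyde, even if it is unopened or I distill it, and that can condense with N-termini.

So my list needs each parent plus a possible Schiff base: +12.000 Da for trimethylamine, +26.016 for triethylamine or +40.031 for tripropylamine. I will divide by charge to get the m/z spacing and allow a variable N-terminal modification. Accurate mass will check the composition, and shifted b ions with unchanged y ions will locate it.

What matters most is trapping the aldehyde first. I will add n-propylamine at 7–9 mol% of the trialkylamine and give it 20 minutes at room temperature before any peptide goes in. If amine-reactive labeling follows, I should consider another base, since the scavenger would compete.

I cannot predict yields, and with dilute base they may be small. I will therefore compare no base, untreated base and pretreated base, expecting adduct only in the second.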